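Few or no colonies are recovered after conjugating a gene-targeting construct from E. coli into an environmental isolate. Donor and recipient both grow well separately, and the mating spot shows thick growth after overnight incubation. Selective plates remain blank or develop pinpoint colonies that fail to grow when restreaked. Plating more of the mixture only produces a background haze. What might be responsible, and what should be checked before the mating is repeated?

Most likely, transfer or recombination is too rare to yield integrants. Thick mating growth doesn't demonstrate transfer, and the haze and pinpoints are probably background. The best test is a parallel mating with a replicating broad-host-range plasmid, such as a pBBR1MCS derivative, carrying the same marker.

1. If only the control works, suspect recombination. Check the arms against the isolate's own sequence and extend them to about 1 kb. Try a neutral locus if the disruption could be lethal.

2. If both fail, check the donor. The construct needs oriT, and the donor needs transfer functions, as in S17-1, or a helper. DAP auxotrophs need about 0.3 mM DAP during mating. Confirm transfer into a marked E. coli recipient that supports replication.

3. If the donor works, suspect restriction or donor killing by the isolate. Try washed, exponential cells at donor-to-recipient ratios of 1:1 and 10:1 for four hours and overnight. Heating the recipient at 42 to 45 °C for ten minutes sometimes helps.

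4. Selection may be too harsh. Use the lowest antibiotic concentration that suppresses the parent, and plate the mixture on donor counterselection alone to confirm recipient survival.

Allow two hours of recovery, spread over several plates, and incubate longer alongside parent-only controls. If nothing transfers, try electroporating unmethylated plasmid.

If transfer works but integrants never appear, a replicating vector gives recombination more time. This can work in Agrobacterium but is less certain elsewhere. Put an excisable resistance and GFP cassette between the arms, and sacB plus a red reporter on the backbone. Grow transconjugants without selection, plate on sucrose plus the cassette antibiotic, and check green colonies lacking red by PCR from outside both arms.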